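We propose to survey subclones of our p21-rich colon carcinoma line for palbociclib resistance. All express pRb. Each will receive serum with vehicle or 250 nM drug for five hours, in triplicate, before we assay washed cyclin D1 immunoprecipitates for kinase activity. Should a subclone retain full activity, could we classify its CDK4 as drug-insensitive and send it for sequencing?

Review: Loss of pRb, the familiar route to resistance, is excluded by your starting material. My concern is that sensitivity is scored after the inhibitor has been rinsed off. Reversibly blocked enzyme can then look just like resistant enzyme, and treatment may also alter the mixture of complexes captured. Here the cyclin antibody recovers CDK4 with or without p21, so sensitive subclones would probably be sent for sequencing too.

Even when palbociclib suppresses pRb phosphorylation in this line, cyclin D1 precipitates keep their activity and T172 phosphorylation. It is p21 precipitates that lose both. The active complexes seem to become p21-free, although most ordinarily contain it.

Please rank subclones by dose-response curves of phospho-T826 over total pRb in G1 lysates, against the parental line. For candidates, run cyclin D1 and p21 pull-downs from the same lysate, since neither represents the other. Retained cyclin-associated activity should not count as evidence of resistance.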